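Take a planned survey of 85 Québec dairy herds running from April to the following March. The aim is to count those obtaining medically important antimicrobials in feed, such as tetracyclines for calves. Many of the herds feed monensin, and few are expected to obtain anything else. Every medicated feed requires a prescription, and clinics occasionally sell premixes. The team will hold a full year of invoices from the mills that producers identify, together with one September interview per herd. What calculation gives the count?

Start with the records that each event leaves behind.

A prescription filled at a mill leaves a prescription and an invoice. One filled at a clinic leaves a prescription and a clinic sale, but no mill invoice. One never filled leaves only the prescription. Finally, a few mill deliveries leave an invoice with no valid prescription for that herd.

Let A be the herds with mill invoices for medically important drugs, B those reporting use, and C those buying from clinics. A necessarily lacks herds supplied only by a clinic. B might be expected to contain them, yet interviews miss them too. The cause is unknown, although September answers cannot include winter purchases. A also depends on the interviews, because producers identify the mills.

A and B can therefore be identical while members of C lie outside both. The count needed is:

N = (herds in A or B) + (herds in C but in neither A nor B).

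The second term can be about as large as the first. That estimate comes from very few herds, so the term must be measured and cannot be replaced by doubling.

The procedure follows from this.

1. To observe C, collect premix sales and prescriptions from every clinic serving each herd, including handwritten prescriptions and those from before April that remain valid.
2. Since prescribing isn't buying, pair each prescription with a delivery, a clinic sale or, after checking both, no purchase.
3. Since some deliveries lack prescriptions, also trace invoices back, and retain the unmatched ones.
4. Calculate N herd by herd, listing unfilled prescriptions separately. Purchases show that a drug was obtained, without proving it was fed.
5. Keep monensin separate throughout, because its many users would swamp the difference.

If complete records make the second term zero, clinic sales aren't biasing this year's count. If it is positive, include those herds and continue collecting clinic records. If it cannot be measured, report the first term as a minimum.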